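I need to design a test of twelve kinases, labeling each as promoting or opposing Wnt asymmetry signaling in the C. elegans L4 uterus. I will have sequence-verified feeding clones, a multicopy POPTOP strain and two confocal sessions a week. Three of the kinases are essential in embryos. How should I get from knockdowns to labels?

The quick route would let one engineered promoter speak for the whole pathway. Yet a promoter packed with sites for one factor may report that factor's quantity, which is awkward when the true signal lowers it.

Signaling here reduces nuclear POP-1 relative to SYS-1. POPTOP can nevertheless climb alongside nuclear POP-1, for reasons nobody has established. A kinase needed for export could therefore give a bright knockdown, and I would list it as opposing the pathway that it serves. Reporter direction can find candidates, but cannot label them.

Since other labs' experience is mixed, I will calibrate first, dividing background-subtracted intensity by matched controls. I expect sys-1 RNAi to dim the signal roughly tenfold, and will check whether a temperature-sensitive mutant of the activator lit-1, shifted for the last day, brightens it two- to threefold. Control variation will set my thresholds, and hits will be recorded only as "up" or "down".

For each hit, I will image uterine GFP::POP-1 and count seam cells in the offspring of treated mothers, using weaker RNAi for the essential three. Fewer than 16 per side, with excess nuclear POP-1, would suggest a kinase that promotes signaling, however bright its knockdown. Hits without that kind of support get no label.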